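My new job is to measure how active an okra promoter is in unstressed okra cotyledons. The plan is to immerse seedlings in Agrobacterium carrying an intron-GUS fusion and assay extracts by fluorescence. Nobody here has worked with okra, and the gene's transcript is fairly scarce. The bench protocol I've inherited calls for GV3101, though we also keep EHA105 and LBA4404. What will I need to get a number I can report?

I shouldn't accept the strain just because it is in the protocol. In cotton seedlings, strains can differ as much as tenfold in reporter signal, and the brightest, LBA4404, also induces a wound marker most. I don't know whether okra behaves that way, so I'll check. Otherwise I could mistake poor delivery for a silent promoter, or a stress response for normal activity.

I'll test all three strains with my construct, 35S intron-GUS and a promoterless control, and include mock inoculations. Each group gets at least three seedlings plus spares, with matched bacterial density and harvest day. I'll calculate 4-MU per minute per milligram of protein, less each strain's promoterless value. I'll also measure an okra wound-responsive transcript against a stable reference gene, taking 2^(−ΔΔCt) relative to mock.

The first combination to try is EHA105 with 0.01% Tween 20, a surfactant that helps signal in cotton without extra marker induction. If it clears background with tolerable stress, I'll keep it. If not, I'll take another strain only if its marker induction is acceptable and any boost appears in 35S as well as in my construct.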